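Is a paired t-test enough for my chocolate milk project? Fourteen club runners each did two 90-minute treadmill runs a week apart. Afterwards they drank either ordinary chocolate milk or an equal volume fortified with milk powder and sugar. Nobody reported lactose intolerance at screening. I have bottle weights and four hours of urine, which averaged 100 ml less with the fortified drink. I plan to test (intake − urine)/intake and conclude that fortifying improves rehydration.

Best answer: A runner can pass less urine because the body kept the water, or because the water was never absorbed. Hard exercise can impair carbohydrate absorption even without known lactose intolerance, and the leftover sugar holds water in the bowel. Your formula scores that water as retained, which tends to favour the fortified milk despite the pairing.

Ask every runner about bowel movements after each visit, including later diarrhoea, and present your retention figures as upper bounds. State that 100 ml of extra stool water per runner would erase the difference. Across fourteen people, three additional 600 g loose stools at 80% water would do it.

To settle the question, repeat the visits and weigh stool separately from urine. Calculate retained water = water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses, excluding drink solids from intake. Count no bowel movement as zero and plot each runner's difference. Try fractions from 0.75 to 0.90, and call the ranking unresolved if it flips. Either drink could still prove better.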